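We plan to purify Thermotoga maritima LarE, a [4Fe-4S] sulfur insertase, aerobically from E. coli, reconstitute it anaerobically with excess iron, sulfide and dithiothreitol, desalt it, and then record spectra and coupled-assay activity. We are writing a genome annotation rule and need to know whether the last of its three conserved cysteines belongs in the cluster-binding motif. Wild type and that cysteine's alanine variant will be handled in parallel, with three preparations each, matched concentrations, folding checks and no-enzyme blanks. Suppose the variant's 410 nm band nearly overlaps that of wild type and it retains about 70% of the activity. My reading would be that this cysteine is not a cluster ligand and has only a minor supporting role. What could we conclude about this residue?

If this cysteine were not a ligand, you would expect much the same 410 nm band and substantial activity, just as you describe. Your parallel preparations, matched concentrations, folding checks and blanks would make it hard to blame that result on handling or background.

But consider what would happen if it were a ligand. The alanine variant would retain two cysteines in a folded pocket, with a small gap where the third had been. You would then supply excess iron, sulfide and dithiothreitol, conditions that strongly favour cluster assembly. A cluster could form on the remaining cysteines, with dithiothreitol or sulfide filling the vacant position. Desalting removes free small molecules, but need not remove one coordinated to iron. The broad 410 nm band mainly reports sulfur-to-iron charge transfer and says little about whether the sulfur belongs to the protein, so the spectra could nearly overlap.

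Would 70% activity exclude that? It would argue against the absorbance coming entirely from nonspecific iron sulfide, but a cluster completed by an external ligand could still work. A coupled assay can also understate a defect if another step limits the rate. Both of your readouts come from the same reconstituted material, so their agreement does not rule out rescue.

The ligand count makes this a serious possibility. A [4Fe-4S] sulfur insertase of this kind is expected to anchor three irons through the protein and leave the fourth available to bind the sulfur it transfers. With only three conserved cysteines, your reading requires either an unidentified replacement ligand or a cluster normally held by just two residues. Rescue during reconstitution is at least as plausible as either.

You could therefore conclude that the cysteine is dispensable for substantial activity after chemical reconstitution, but not that it is a non-ligand or plays a minor role in the cell. Keep it in the motif provisionally. Before considering its removal, purify wild type and variant anaerobically, without reconstitution or added thiols, and compare cluster content and activity as isolated. Selective loss in the variant would support keeping all three cysteines in your rule.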